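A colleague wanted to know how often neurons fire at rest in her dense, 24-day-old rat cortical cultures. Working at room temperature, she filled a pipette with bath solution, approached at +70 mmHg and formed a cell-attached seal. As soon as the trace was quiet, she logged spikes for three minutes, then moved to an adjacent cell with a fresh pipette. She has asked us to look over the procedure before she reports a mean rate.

The logging began too early. Pipette outflow and membrane indentation open mechanosensitive channels, launching a calcium wave that recruits roughly a third of nearby neurons. Many of these fire, and responders stay more excitable for minutes. Her mean may therefore include activity caused by both the current seal and the previous one. Bath solution in the pipette cannot prevent a mechanical stimulus. Checking input resistance afterward would not help either, because it does not change.

She should repeat the recordings, approaching with just enough pressure to keep the tip clean. After releasing pressure and sealing, she should wait 10 minutes, or 5 at the very least, before counting spikes. Every further approach, successful or not, restarts that wait. All cells should get the same delay, and none of it should count as baseline.

The lingering excitability is known from neighbors, so waiting for the sealed cell itself is a precaution. She can check it by plotting spikes per minute from the moment of sealing and confirming that the rate levels off before her counting window opens.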